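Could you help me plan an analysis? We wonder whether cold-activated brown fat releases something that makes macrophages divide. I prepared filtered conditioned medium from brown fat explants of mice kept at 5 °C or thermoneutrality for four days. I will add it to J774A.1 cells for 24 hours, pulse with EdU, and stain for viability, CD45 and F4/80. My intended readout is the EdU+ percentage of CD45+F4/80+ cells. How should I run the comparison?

Your readout suits this experiment. An F4/80 gate can mislead in digested, cold-exposed brown fat, where it also captures monocyte-derived dendritic cells whose cycling may be credited to macrophages. Your responding cells are a macrophage line, and the tissue contributes only filtered medium. There are no dendritic cells in the wells, so you can use the panel you have.

1. Match the media for explant mass, volume and conditioning time. Keep each donor's medium separate, because donors are your biological replicates.

2. Seed all wells at the same density, low enough to remain below confluence at harvest. These cells cycle readily, so first choose a serum concentration that keeps them healthy while leaving room for an increase.

3. Add the same proportion of cold-donor or warm-donor medium to each well. Include medium incubated without tissue as a baseline, and spread the conditions across plates.

4. Add 10 µM EdU for the final two hours. Leave a few wells without EdU to set the threshold.

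5. Harvest every well in the same way, count the cells, and perform the staining and EdU detection according to the kit instructions.

6. Gate live CD45+F4/80+ singlets and divide the EdU+ count by the total in that gate.

7. Average the technical replicates for each donor, then compare the donor groups and give a confidence interval for the difference. Examine viability and cell yield alongside labelling, since depleted medium can suppress growth.

A higher labelled fraction means that more of these macrophages are in S phase, and a higher cell yield supports completed division. Report that as an effect of the conditioned medium on J774A.1 proliferation. Whether macrophages respond similarly inside the depot is a separate experiment.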